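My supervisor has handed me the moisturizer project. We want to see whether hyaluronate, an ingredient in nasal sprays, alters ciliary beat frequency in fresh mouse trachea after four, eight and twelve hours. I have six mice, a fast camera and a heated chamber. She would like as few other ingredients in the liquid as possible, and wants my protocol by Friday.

How little can I get away with? I can skip calcium, magnesium and buffer, since 150 mM NaCl, 4.15 mM KCl and 10 mM glucose keep frequency up for twelve hours at 37.5 °C. The sugar has to stay, or the cilia slow down. Even so, I won't get a flat baseline. I expect a gain of about a third, which could pass for a benefit of hyaluronate. Every time point therefore gets an untreated piece from the same mouse. The recipe has had little testing, so I'll run one untreated day first.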